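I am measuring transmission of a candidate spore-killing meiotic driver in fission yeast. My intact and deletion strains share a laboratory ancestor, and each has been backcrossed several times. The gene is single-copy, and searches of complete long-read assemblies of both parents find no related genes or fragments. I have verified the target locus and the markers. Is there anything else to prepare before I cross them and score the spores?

Most people would simply mate the verified strains and count alleles among viable spores, and here that is right. Extra sequencing matters when a driver has close paralogs, as wtf genes do, because gene conversion during routine crosses can turn one into an antidote that weakens or masks drive. Your gene has no relatives in either parent, so there is no paralog to convert or screen. Go ahead with the cross, score the intact allele against the 50% expectation, and record spore viability alongside it.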